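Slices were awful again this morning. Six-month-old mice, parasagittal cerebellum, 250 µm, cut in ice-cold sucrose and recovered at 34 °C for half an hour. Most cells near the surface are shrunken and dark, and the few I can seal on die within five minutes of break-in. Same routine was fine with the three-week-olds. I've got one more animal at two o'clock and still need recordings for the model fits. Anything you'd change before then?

I'd cut warm this afternoon. Mature cerebellum often does better sliced near physiological temperature, and since your routine works in juveniles, the likeliest problem is older tissue tolerating the cold cut and slower dissection poorly.

1. Dissect and cut in ordinary ACSF at 34 to 36 °C, carbogenated for at least 20 minutes beforehand and throughout. Make it fresh, and check for pH 7.3 to 7.4 and about 300 to 310 mOsm.
2. Get the cerebellum submerged within a minute or so. The thicker skull makes it easy to squeeze, so lift the bone away carefully and cut attached meninges without pulling. Use the vermis if your experiment allows.
3. Fit a new blade, minimize its vertical vibration if you can, and advance at about 0.05 mm/s. Going to 300 µm leaves more undamaged tissue.
4. Recover at 34 °C for 30 to 45 minutes, then hold at room temperature. Start recording about an hour after cutting.
5. Patch smooth, softly outlined cells at least 40 to 50 µm deep. A damaged surface is common even in usable adult slices.

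Before two, look deep in this morning's slices if you still have them. Healthy cells underneath point to cutting damage, whereas death throughout suggests hypoxia or a solution problem. If healthy-looking cells also die after break-in, thaw fresh internal, check that it's about 10 to 20 mOsm below the bath, and look for pipette drift.

The fallback is NMDG-HEPES, and I'd choose it today if your lab already uses it routinely. Perfuse with it cold under deep anesthesia, if your animal protocol covers that, cut in it, and recover in it at 32 to 34 °C for only 10 to 12 minutes before moving to room-temperature HEPES holding solution.

For the fits, load your protocols beforehand and run small passive steps and the essential current steps first, so even a short, stable recording gives you something usable.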